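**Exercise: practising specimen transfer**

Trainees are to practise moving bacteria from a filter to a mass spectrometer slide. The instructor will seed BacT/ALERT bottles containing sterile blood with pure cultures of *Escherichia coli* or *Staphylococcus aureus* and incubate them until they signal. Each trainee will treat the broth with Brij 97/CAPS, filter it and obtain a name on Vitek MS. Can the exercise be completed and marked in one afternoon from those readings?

A spectrum from positive broth arises after detergent has broken up the blood cells, a filter has retained the bacteria, and some of those bacteria have been transferred to the slide. Their proteins give the pattern that the instrument matches.

This sequence fails for particular species. It leaves *Cutibacterium acnes* unidentified and often misses *Neisseria meningitidis* in seeded bottles, although both identify from colonies. Results differ between labs, so a diagnostic service should check those species in its own system and subculture its positive bottles alongside the direct run.

Here the instructor chooses the contents of every bottle. *E. coli* and *S. aureus* both identify well in this exact workflow, and neither troublesome species is present. Whatever makes those two fail has no bearing on the exercise.

Trainees should treat the broth for two minutes at pH 11.7, filter and wash it, transfer the retained cells with the wand, add matrix and read the slide. The instructor can mark the results that afternoon against the list of seeded organisms.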